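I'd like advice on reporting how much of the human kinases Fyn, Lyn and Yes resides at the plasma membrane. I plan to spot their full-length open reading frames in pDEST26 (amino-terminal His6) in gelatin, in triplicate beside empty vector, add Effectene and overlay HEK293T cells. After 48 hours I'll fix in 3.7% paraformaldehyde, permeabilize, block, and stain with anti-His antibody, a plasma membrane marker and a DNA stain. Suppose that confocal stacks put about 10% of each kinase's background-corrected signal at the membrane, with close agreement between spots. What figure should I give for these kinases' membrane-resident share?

My first thought is about how these kinases reach the membrane. Fyn, Lyn and Yes lose their initiator methionine and are myristoylated on the exposed glycine 2. That permits palmitoylation of nearby cysteines, and together these lipids anchor them. Myristoylation requires the glycine to be at the very amino terminus, but pDEST26 puts His6 and a linker ahead of it.

Could enough targeting survive for the measurement to be useful? I doubt it, because the tag should abolish myristoylation and most of the dependent palmitoylation. Every molecule the anti-His antibody detects carries that defect. The remaining 10% could easily be cytosolic signal overlapping the membrane marker, plus some binding to membrane partners. Agreement between spots would only show that the defect is reproducible.

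So I wouldn't give any figure for the native kinases from this experiment. The 10% describes tagged proteins lacking their anchors and is very likely a large underestimate, since the normal forms are mostly membrane-associated, divided between the plasma membrane and compartments such as the Golgi and endosomes. I'd reclone with native amino termini and a linked carboxy-terminal tag, include G2A mutants as unanchored controls, and check against endogenous staining where specific antibodies allow.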